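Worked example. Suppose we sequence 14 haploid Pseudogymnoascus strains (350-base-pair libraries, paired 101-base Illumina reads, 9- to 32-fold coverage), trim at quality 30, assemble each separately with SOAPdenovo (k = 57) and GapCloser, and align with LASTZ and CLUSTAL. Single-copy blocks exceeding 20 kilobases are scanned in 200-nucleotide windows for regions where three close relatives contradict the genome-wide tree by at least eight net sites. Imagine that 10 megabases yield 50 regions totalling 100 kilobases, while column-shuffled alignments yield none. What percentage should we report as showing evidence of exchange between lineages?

Let's start with the arithmetic: 100 kilobases out of 10 megabases is 1%, in regions averaging 2 kilobases. Now we ask what separates the real alignment from the shuffled one, besides exchange. Shuffling keeps every conflicting column but destroys all clustering. Scattered errors are represented on both sides, while clustered errors do not cancel, so the zero cannot dismiss those for us.

Could assembly errors supply the clusters? At ninefold coverage, 101-base reads give only about fourfold coverage in 57-mers, so our weaker assemblies will have more breaks and filled gaps. But we need at least eight net sites in 200 bases supporting the same wrong grouping. Base errors mostly create differences private to one strain, which support no grouping. Each strain is assembled separately, so the assembler cannot borrow a relative's sequence, and a misjoin usually breaks the alignment. A swapped paralogue could fool us, but long single-copy blocks largely exclude that. To halve our estimate, we would need roughly 25 average-sized regions that are wrong yet collinear and carry another lineage's alleles. That is unlikely.

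Shuffling also evens out mutation rates, so could fast-evolving patches produce enough parallel changes? We need a net excess at 4% of the positions in a window. Among close relatives, repeated changes at the same site are uncommon, and they should scatter between the alternative groupings. They might explain an occasional marginal window, but hardly dozens of kilobase-scale tracts.

So we report about 1% of the analysed single-copy alignment as showing evidence of exchange between lineages, comprising 50 regions and 100 kilobases. That is the fraction detected in these strains at this threshold. Exchanges that leave the tree unchanged or involve nearly identical sequences go uncounted, and the figure does not tell us the mechanism.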